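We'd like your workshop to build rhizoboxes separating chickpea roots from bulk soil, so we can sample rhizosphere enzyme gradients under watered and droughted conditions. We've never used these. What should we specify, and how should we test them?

I'd specify a central root compartment with a detachable soil compartment on each side, separated by 30 µm nylon mesh. Roots form a mat against the mesh, so you can slice soil at known distances, although hyphae and root hairs can cross.

- Use opaque PVC, with a root compartment about 30 cm tall, 15 cm wide and 2 cm thick, and sides 5 cm thick.
- Clamp the mesh between gaskets, because roots find any gap.
- Give each compartment drainage and watering ports, and request a screw plunger for cutting 1 to 2 mm slices over the first centimetre.
- Allow five boxes per treatment, plus unplanted controls at both moisture levels.

Test two prototypes first. Pack soil sieved to 2 mm at about 1.3 g/cm³, add chickpea rhizobia, and grow for four weeks. Then water by weight for two weeks, one at 70% of water-holding capacity and the other at 35%. Check for escaped roots, mesh coverage and whether each slice supplies enough soil for assays and moisture measurement.

Watch especially for drying soil losing contact with the mesh, which breaks the gradient and leaves the sides wetter than intended. Loam can do this even when well packed, so measure moisture on both sides. If they differ sharply, dry unplanted cores from the top, with and without mesh at mid-height. A larger water potential difference across the mesh at similar evaporation indicates a barrier. In that case, mix sand into all boxes and retest. For repeated measurements around individual roots, choose a thin, tilted box with a removable face for zymography instead.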